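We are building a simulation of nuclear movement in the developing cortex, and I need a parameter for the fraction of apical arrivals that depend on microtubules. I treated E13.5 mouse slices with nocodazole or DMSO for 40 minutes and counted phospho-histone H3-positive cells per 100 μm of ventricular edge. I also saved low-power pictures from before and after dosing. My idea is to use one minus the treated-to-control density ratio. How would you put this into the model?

Your counts are produced by three processes: nuclei arriving, cells leaving mitosis, and the surface changing size beneath them. Nocodazole tends to thin the wall and draw out its apical edge some 1.2–1.3-fold. Your formula would read that alone as a block of about 20%. I would proceed as follows.

1. Recover the stretch from your pictures, since experience varies between labs and yours may differ. Follow the ventricular curve between the same landmarks, and take s = (after/before length in nocodazole) / (after/before length in DMSO).
2. Multiply every treated density by s. The comparison your model needs is s × treated density / control density.
3. Examine ZO-1 en face in similarly treated tissue. Endfoot area growing by about s² suggests equal spreading both ways, so use s² for sections of fixed thickness. Your deficit could then change sign.
4. Record raw values, s and corrected values, and run the simulation across the uncertainty in s.
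5. Obtain the arrival parameter by tracking live nuclei, and use the corrected ratio to test the model's output. Fixed counts cannot determine it, because delayed mitotic exit can offset lost arrivals.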